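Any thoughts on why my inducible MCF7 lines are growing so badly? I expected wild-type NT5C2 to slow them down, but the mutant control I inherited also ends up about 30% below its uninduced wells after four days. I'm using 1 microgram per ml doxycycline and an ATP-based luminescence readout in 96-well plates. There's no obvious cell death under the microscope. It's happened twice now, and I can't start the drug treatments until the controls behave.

My first suspect is the doxycycline. At 1 microgram per ml for four days, it can inhibit mitochondrial translation and slow growth without killing cells, which would affect both lines. Many inducible lines need only 10 to 100 ng per ml, so the fix may simply be to use less.

The readout comes next. ATP per well reflects both cell number and ATP per cell, and doxycycline and NT5C2 can each alter metabolism. If cell counts are normal while luminescence falls, switch to nuclear counts or a DNA stain.

I'd also check exactly which mutant you inherited. Many commonly used NT5C2 mutants, including R367Q, are activating relapse variants, so yours may not be an inactive control. Sequence the insert from the cells themselves, and replace it with a validated inactive mutant if necessary. Even a dead enzyme can burden cells when heavily overexpressed, in which case lower induction should help.

One experiment should separate most of this. Treat parental or empty-vector cells and both NT5C2 lines with 0, 10, 30, 100, 300 and 1,000 ng per ml, refreshing at 48 hours. On day four, read ATP and count nuclei on duplicate plates, and blot matching larger wells for NT5C2. Start around 2,000 cells per well so the uninduced cultures stay subconfluent, and fill the outer wells with PBS so evaporation can't mimic a treatment effect.

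If parental cells drop as much as the mutant, it's the doxycycline. If only the NT5C2 lines lose cell number, look to the mutant's identity and expression level. Then use the lowest dose that gives comparable expression and leaves parental cells unaffected. If there is no such dose, constitutive pools with a modest promoter are a reasonable fallback.

A small, reproducible deficit needn't hold up the drug treatments. Normalize each curve to its own doxycycline-matched vehicle wells, and read a plate on the day of drug addition so you can correct for growth rate.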